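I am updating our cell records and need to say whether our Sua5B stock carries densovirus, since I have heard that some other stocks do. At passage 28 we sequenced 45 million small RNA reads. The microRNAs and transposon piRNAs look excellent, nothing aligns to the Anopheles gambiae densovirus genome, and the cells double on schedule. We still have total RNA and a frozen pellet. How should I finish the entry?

Run RT-PCR on that leftover RNA, and until then enter "undetermined; no viral small RNAs detected." Your library reports what the cells' silencing pathways process. One infected stock can yield abundant densoviral piRNAs while another of the same line yields none, and infected cells often grow normally. The evidence is too thin to say how often this happens, so check your own cells. More sequencing will not settle it.

Prepare random-primed cDNA and amplify two separate viral targets plus ribosomal protein S7, including a known positive and a no-template reaction. Because densoviral DNA carries over into RNA preparations, compare untreated, DNase-treated and RNase-treated aliquots, with and without reverse transcriptase. A product that survives DNase and requires the enzyme indicates transcripts. One that survives RNase indicates DNA, which you can confirm using DNA from your pellet. If the targets disagree, test further regions, since an integrated fragment can also amplify.

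For a confirmed positive, write "infected; no viral small RNAs detected." Write "virus not detected" only if both targets are negative and the controls work.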